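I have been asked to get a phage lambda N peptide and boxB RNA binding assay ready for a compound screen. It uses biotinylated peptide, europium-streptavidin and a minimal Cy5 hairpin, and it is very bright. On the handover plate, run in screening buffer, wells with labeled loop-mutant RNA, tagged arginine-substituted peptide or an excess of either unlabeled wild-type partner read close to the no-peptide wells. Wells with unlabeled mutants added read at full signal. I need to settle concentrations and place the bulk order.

Before ordering, I want to know that the light reports binding at the intended site. With a basic peptide and an RNA hairpin, streptavidin detection can give a large signal that survives binding-site mutations and resists competitors. That can happen with Tat and TAR, where it hides inhibitors and justifies moving to a dimmer FLAG format.

The handover plate already answers this question. Damaging either binding surface removes the signal, and only wild-type partners compete, all in the buffer I will use. This signal is specific and displaceable, so I will keep the streptavidin format and optimize it as usual.

I will cross-titrate peptide and RNA, then titrate europium-streptavidin separately, reading emission at 665 nm divided by emission at 615 nm. Next I will run replicate uninhibited and competitor-treated wells and calculate Z′ = 1 − 3(SD₁ + SD₂)/|mean₁ − mean₂| from those two groups. Once that exceeds 0.5, I will order the same reagents in bulk and book the screen.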